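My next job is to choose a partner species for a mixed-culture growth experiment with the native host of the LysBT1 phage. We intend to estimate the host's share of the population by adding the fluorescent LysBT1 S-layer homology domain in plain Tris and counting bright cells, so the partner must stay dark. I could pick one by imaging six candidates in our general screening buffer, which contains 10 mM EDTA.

The population estimates all depend on that partner being dark in the counting buffer, and an EDTA screen can't promise it. Geobacillus stearothermophilus and E. coli BL21(DE3) would both look ideal in 10 mM EDTA, yet this probe labels both when untreated. I'd end up counting partner cells as host and overstating its share.

So each candidate needs testing in pure culture, with and without EDTA. I'll divide washed, exponential-phase cells and give each portion 0.16 µM probe in 50 mM Tris-HCl, pH 7.4. After an hour at 37°C and two washes, I'll take equal exposures, with the host and the bare tag as controls.

Any candidate that labels untreated is out. It isn't settled whether EDTA removes a ligand or takes away cations that support attachment, perhaps nonspecifically. I don't need that answer, because even nonspecific labeling would corrupt my counts.

I'll choose a partner that is dark in both portions, after confirming that the host is easy to count in plain Tris.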